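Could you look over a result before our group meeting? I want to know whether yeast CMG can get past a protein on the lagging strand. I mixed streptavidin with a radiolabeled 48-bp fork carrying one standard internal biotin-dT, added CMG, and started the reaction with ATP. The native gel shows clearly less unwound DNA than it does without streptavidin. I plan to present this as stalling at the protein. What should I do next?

Repeat it with CMG loaded first. A pre-bound protein can halve unwinding on short forks, apparently by hindering loading. Incubate bare fork with CMG and ATPγS, bind the roadblock, and then add ATP with excess free biotin. Run your original order and a roadblock-free reaction alongside. Inhibition confined to your original order points to loading.

Also switch to traptavidin or a PEG4 spacer, because streptavidin dissociates from standard biotin-dT in duplex DNA despite staying on single strands. Verify retention by challenging the bound duplex with free biotin, without CMG, under assay conditions.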